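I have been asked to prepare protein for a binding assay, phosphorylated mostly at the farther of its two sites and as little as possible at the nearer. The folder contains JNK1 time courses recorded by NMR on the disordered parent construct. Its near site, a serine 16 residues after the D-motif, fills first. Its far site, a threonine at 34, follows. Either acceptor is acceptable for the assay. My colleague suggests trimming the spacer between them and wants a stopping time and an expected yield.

Any stopping time is useless until the far site leads. Trimming is unlikely to achieve that, since JNK1 barely distinguishes distances between about 13 and 43 residues downstream. The near site probably wins through being serine, perhaps helped by its flanks.

I will therefore put serine at the far site and threonine at the near one, keeping both prolines and matching the flanks so that they cannot override the exchange. The far site must remain downstream, because upstream sites are strongly suppressed.

Then I need fresh rates from p(t) = 1 − exp(−kt), with r = k_fast/k_slow. Stopping at 2.3/k_fast gives 90% occupancy at the far site and 1 − 0.1^(1/r) at the near one. For independent sites, my desired species is 0.9 × 0.1^(1/r) of the total, or about 28% for r = 2 and 71% for r = 10. I may well need purification.

I should check independence by looking for lags and altered rates in alanine mutants. These rules rest mainly on one scaffold, with mixed results elsewhere, so I will confirm reversal in a pilot before promising a yield.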